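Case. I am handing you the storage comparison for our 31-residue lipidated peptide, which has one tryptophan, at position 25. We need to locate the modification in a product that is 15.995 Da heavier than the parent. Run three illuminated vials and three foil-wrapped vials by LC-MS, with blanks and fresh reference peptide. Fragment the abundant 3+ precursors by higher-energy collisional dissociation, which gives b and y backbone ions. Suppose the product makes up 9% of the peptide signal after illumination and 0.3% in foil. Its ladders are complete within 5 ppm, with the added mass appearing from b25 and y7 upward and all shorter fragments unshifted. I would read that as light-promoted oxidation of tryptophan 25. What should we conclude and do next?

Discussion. An increase of 15.995 Da corresponds to one oxygen atom. In a 31-residue peptide, b25 is the first b ion containing residue 25, and y7 is the first y ion containing it. With b24 and y6 unshifted, the two series independently bracket the same residue.

This interpretation relies on the oxygen sitting in the fragments where it sat in the stored molecule. For that to fail, oxidation would have to occur elsewhere, perhaps on the lipid or a sulfur-containing residue if one is present, and the oxygen would have to migrate during collisional activation. Such rearrangement would be expected to compete with backbone cleavage, leaving a mixture of shifted and unshifted ions or evidence of the original site. Here the ladders are complete and switch at the same position from both directions. Nearly total transfer to a single residue is far less plausible than direct oxidation of an indole ring, which is well known to be sensitive to light-driven chemistry. An oxidised lipid would likewise move the mass step to its attachment residue.

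Oxidation during preparation or electrospray is another candidate, but it should affect the foil-wrapped samples similarly. It might contribute to their 0.3%, yet it cannot reasonably explain a thirtyfold increase after illumination. Blanks and fresh reference already cover carryover and starting impurity. Lamp heating is also a poor explanation for so large a difference from wrapped vials in the same comparison.

The spectra do not distinguish hydroxytryptophan from oxindolylalanine or other isomers, and 9% of signal need not equal 9% of molecules. Nor do they show whether tryptophan absorbed the light itself or reacted with an oxidant generated nearby. None of these distinctions changes the location, which is the question being asked.

The proposed reading can be accepted with high confidence. If the run gives these results, report light-promoted addition of one oxygen at tryptophan 25, at 9% of peptide signal against 0.3% in foil, and store the peptide protected from light. No further localisation experiment is needed.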